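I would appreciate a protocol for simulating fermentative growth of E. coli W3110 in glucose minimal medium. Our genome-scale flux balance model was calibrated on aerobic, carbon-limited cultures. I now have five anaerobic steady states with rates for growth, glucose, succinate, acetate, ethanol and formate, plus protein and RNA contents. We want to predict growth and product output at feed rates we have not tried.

The change that matters most is replacing the model's ATP maintenance, J = NGAM + GAM × μ. Here μ is growth rate, and NGAM and GAM are the non-growth-associated and growth-associated costs. J is around 70 mmol/gDW/h in fast aerobic growth, whereas fermenting cells need around 20, with little dependence on μ.

Fitted J soaks up any ATP the model cannot otherwise spend, and overestimated respiratory efficiency probably explains part of the aerobic excess. Carry it over and, at high fixed glucose uptake, expect growth to fall short by roughly a third to a half, with too much carbon in products.

1. Tabulate your five steady states, reserving acetate, ethanol and formate for validation.
2. Update biomass composition with your protein and RNA contents. Block oxygen uptake and constrain growth and succinate secretion to each state's values.
3. Zero the old maintenance costs and impose a single trial ATP hydrolysis flux. Minimize glucose uptake, and adjust the flux until that minimum matches your measurement. This gives J for that state.
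4. Regress J on μ with both coefficients free. A slope near zero is acceptable, and merely rescaling the aerobic line would miss it.
5. Make the intercept the lower bound of the maintenance reaction. Write the slope into the biomass reaction, altering ATP, water, ADP, phosphate and protons together while retaining ATP incorporated as a building block.

Results from other groups are mixed, so check that this holds for your strain. Predict the reserved secretion rates, and see whether fermentative ATP production roughly equals precursor synthesis costs plus four ATP per amino acid polymerized. That sum is about 35 mmol/gDW/h in fast growth, and production far above it suggests maintenance is still too high.

Be cautious at low feed rates, because a J of 20 alone consumes about 8 mmol glucose/gDW/h. Refit if you change the substrate or growth limitation, or add an electron acceptor such as nitrate.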